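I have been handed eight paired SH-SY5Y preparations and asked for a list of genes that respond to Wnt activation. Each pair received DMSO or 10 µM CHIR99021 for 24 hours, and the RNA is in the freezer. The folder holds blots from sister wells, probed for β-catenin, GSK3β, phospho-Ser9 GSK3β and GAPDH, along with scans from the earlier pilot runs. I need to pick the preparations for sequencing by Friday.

These blots come from cells that spent a day responding to the drug, so each band reflects whatever happened to that protein in the meantime. CHIR99021 competes with ATP, but at this dose and duration it can also lower total GSK3β in SH-SY5Y cells. If I kept only the pairs with matching GSK3β, I could discard good responders and build the gene list on poorly treated cells.

First I will check loading with GAPDH. If every band in a lane is faint, I need to look into loading, transfer or degradation.

Next I will divide each target band by its lane's GAPDH, then divide the treated value by the matched DMSO value. That gives me separate fold changes for β-catenin, total GSK3β and phospho-Ser9.

I need a β-catenin cutoff, and there is no universal one. I will take it from several independent pilots at our dose and duration, ideally ones with confirmed AXIN2 induction, and place it beyond the scatter between vehicle replicates. Before using it, I will make sure it passes the confirmed pilots and fails DMSO compared with DMSO.

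A pair then goes to sequencing if β-catenin clears that cutoff with comparable loading. I will write down explicitly that lower GSK3β is acceptable. A reproducible fall can support my decision, but its usual size and mechanism are unsettled, so I won't demand one.

Could I rank the pairs by phospho-Ser9 over total instead? No, because halving the total would double that ratio with no extra phosphorylated protein, and the drug does not need Ser9 phosphorylation to act. I will record phospho-Ser9, show both components beside any ratio, and leave it out of the selection.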